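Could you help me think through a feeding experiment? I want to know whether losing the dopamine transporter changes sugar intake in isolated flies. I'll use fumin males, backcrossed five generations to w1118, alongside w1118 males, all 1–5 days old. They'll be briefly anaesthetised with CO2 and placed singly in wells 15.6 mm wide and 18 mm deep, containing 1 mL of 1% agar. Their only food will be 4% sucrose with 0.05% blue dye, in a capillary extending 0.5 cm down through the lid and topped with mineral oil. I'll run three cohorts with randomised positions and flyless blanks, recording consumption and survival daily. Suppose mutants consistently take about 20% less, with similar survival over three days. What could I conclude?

A fly in this assay wakes from CO2 within minutes, on moist agar, and begins exploring. The agar is about 5 mm deep, leaving roughly 13 mm of headroom, so reaching food means walking a few body lengths up the wall, across the lid and down the capillary. A mutant with poor climbing could eat less for purely mechanical reasons. However, fumin flies are hyperactive and short-sleeping, with no gross inability to walk or climb, and they have all day to make a trip lasting seconds. Serious access failure should also produce near-zero readings and early deaths, rather than a steady 20% reduction with similar survival.

The first hours bring recovery from anaesthesia and an unfamiliar feeder, and the genotypes might settle at different rates. That could affect day one, but would hardly sustain the same deficit through day three. By then the fly is hydrated, isolated and living on sugar, which is the state the experiment is meant to examine.

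The supported conclusion is that isolated fumin males consume about 20% less 4% sucrose than w1118 males in this capillary assay, without a detectable survival cost over three days. Transporter loss is the likeliest cause, although five backcrosses leave some linked background, so rescue or a second allele would secure the attribution. The totals do not distinguish lower appetite from shorter meals or altered foraging. Recording visits to the tip and meal sizes would be the next step.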